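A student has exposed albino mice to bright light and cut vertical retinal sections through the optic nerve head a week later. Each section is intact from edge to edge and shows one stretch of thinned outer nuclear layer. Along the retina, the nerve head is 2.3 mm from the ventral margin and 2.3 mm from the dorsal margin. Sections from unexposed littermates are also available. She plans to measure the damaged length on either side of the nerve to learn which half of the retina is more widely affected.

Begin with how a lesion becomes two numbers. A section is an arc running from 0 at the ventral margin to L at the dorsal margin. Light damages an interval from a to b. Any divider, c, then yields a ventral extent V = max(0, min(b, c) − a) and a dorsal extent D = max(0, b − max(a, c)).

True halves require c = L/2. Using the nerve's position, n, instead transfers all damage between n and L/2 to the opposite side. The difference D − V therefore changes by twice that damaged length, which is at most 2|L/2 − n|. This matters in adult zebrafish, where the nerve is well ventral and a mostly ventral band of rod loss can be scored as dorsal.

Here, L = 4.6 mm and n = 2.3 mm, so n = L/2 and nothing is transferred. Her plan is correct.

She should mark the borders using a fixed thinning threshold against matching positions in the littermates, measure from the nerve, divide each extent by 2.3 mm, and compare sides within each mouse.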